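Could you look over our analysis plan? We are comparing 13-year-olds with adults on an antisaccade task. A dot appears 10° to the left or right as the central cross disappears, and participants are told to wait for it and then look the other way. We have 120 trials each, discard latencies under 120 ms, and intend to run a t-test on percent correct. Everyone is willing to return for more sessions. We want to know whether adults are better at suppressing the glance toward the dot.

That t-test could credit adults with better suppression when they merely forget the rule less often or respond later. An average blends all three. Your instruction to wait and your latency cutoff also remove the trials that help separate them, so use the return visits as follows.

1. Make the task urgent, which matters most. After about 1,000 ms of fixation, remove the cross as the go signal. Flash the dot for 100 ms after an unpredictable gap of 0–350 ms. Require movement within 450 ms of the cross vanishing, even if that means guessing.
2. Compute raw processing time (rPT) as saccade onset minus dot onset. Pilot until it covers 0–300 ms, especially 70–170 ms. Extend the deadline and sampling if either group is still improving at 300 ms.
3. Train to stable performance, then collect several thousand trials per person. Keep the fast responses.
4. Score first saccades within 45° of the goal as correct and within 45° of the dot as errors. Report other directions separately.
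5. Pool the gaps and plot each person's correct / (correct + errors) against rPT in sliding 20–40 ms bins. Fit this tachometric curve with the maximum of a sigmoid falling from 0.5 and a rising sigmoid.
6. Compare recovery time first, defined as the rPT where the rise reaches 75%. Measure capture as the mean of max(0, 0.5 − accuracy) in a fixed early window. Take lapse rate as one minus accuracy on each group's own plateau.
7. Bootstrap trials for confidence intervals, check agreement across participants, and repeat with other angular windows.

Findings vary between laboratories, so confirm that your curves begin near chance and have a well-sampled dip. Expect it near 100 ms under urgency. In your existing unhurried task, reflex-like errors may well fall at 160–250 ms, so do not label them lapses from latency alone.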